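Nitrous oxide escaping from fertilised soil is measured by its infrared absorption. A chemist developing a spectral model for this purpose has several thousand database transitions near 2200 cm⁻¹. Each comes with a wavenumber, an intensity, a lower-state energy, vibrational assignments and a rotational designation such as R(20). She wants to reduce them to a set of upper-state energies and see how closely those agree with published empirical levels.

A line's position and intensity arise from the actual transition, whereas its upper J is usually inferred from a separately stored branch letter. That letter can be wrong while everything else is intact.

For a linear molecule with vibrational energy G and rotational constant B,

E′(J′) ≈ G + BJ′(J′ + 1), and ν = E′ − E″.

The letters P, Q and R imply J′ = J″ − 1, J″ and J″ + 1. Suppose the true upper value is J but the letter implies J + 1. The predicted position is then too high by

B(J + 1)(J + 2) − BJ(J + 1) = 2B(J + 1).

The sum E″ + ν still gives the true energy, so it falls equally far below the group it is filed under. With B near 0.42 cm⁻¹ and J = 20, that is about 18 cm⁻¹. Means are distorted, and medians fail when intruders dominate a group. Because Q lines change e/f parity while P and R lines preserve it, the inferred parity may also be wrong.

It follows that lines must be identified through the unaffected quantities.

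1. Locate the parent list from the reference codes, distinguish empirical from calculated positions, and set aside incomplete assignments.
2. With common temperature and abundance conventions, require identical lower states, |Δν| ≤ 0.005 cm⁻¹ and an intensity ratio between 0.5 and 2. Vary these bounds to test uniqueness and stability.
3. Tally agreeing labels, differing labels and missing partners, checking raw records for parsing errors.
4. For each disagreement, select the allowed trusted level that reproduces E″ + ν. Record its branch and parity alongside the old ones.
5. Group and compare on the repaired labels without a wavenumber cut, averaging only empirical positions.
6. Plot absolute residuals logarithmically against wavenumber, before and after. The offsets derived above should vanish at all intensities.

Widespread mislabelling is documented for just one hydrogen cyanide isotopologue in one release. If her tally shows a negligible rate, she can use the labels directly.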